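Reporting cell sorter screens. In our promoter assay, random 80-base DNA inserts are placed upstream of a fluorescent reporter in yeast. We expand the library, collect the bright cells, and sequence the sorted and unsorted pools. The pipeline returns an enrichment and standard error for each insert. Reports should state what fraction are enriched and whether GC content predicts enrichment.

Group similar inserts into families before calculating any summary statistics.

1. Compute pairwise edit distances, because copying can create near-identical variants that survive read and replicate filters.
2. Cluster by single linkage where membership is stable across cutoffs, so the grouping is not arbitrary.
3. Keep each family's most precisely measured insert, because choosing the most enriched favors noise.
4. Base the enriched fraction and interval on these representatives, so each founder counts once.
5. Make family a random effect when regressing all inserts, because one large family can otherwise dictate the slope.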